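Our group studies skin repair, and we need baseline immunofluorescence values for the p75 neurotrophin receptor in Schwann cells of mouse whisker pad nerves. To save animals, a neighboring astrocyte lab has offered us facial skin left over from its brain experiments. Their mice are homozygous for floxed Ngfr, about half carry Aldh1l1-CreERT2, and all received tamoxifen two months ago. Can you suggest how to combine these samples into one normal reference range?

Build the range from the Cre-negative animals only. Although your neighbors use it for astrocytes, this driver can deplete a floxed protein in tongue nerves, where Schwann cells can express Aldh1l1. Pooling the carriers could therefore drag your baseline down. Equal activity in whisker pad has not been established, so check it by staining skin for Aldh1l1 together with S100. Select nerves by S100, since selecting by p75 would miss depleted bundles, then compare background-corrected p75 between genotypes with each mouse contributing one value. Note the tamoxifen exposure when reporting your range.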